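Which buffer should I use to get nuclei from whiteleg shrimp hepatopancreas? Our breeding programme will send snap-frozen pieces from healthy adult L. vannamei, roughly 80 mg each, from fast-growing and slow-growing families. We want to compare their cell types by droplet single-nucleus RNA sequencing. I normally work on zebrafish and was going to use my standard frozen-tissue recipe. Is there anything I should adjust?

If your recipe has detergent, your best bet is to remove it. People's experience with this tissue is that Tween-20 preparations are too degraded to use, whereas mincing alone gives round, intact-looking nuclei. Digestive enzymes or handling might account for that, so be quick and stay cold too.

Start with 146 mM NaCl, 10 mM Tris-HCl pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂. For mincing, mix 2 mL of this with 1.86 mL nuclease-free water and 20 µL 2% BSA. For washing, dilute it twofold and add RNase inhibitor to 40 U/mL.

Let 20 mg thaw in 1 mL mincing buffer on ice as you cut it for one minute. Pipette with a P1000, then a P200, for 30 seconds apiece. Pass it through 40 and 20 µm strainers, rinse with 1 mL mincing buffer and add 3 mL wash. Spin for five minutes at 500 g and 4°C, then take up in 400 µL wash.

Expect some debris, and perhaps only a few hundred genes per nucleus. Nice-looking preparations can fail outright, so pilot on expendable tissue and save the other 60 mg.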